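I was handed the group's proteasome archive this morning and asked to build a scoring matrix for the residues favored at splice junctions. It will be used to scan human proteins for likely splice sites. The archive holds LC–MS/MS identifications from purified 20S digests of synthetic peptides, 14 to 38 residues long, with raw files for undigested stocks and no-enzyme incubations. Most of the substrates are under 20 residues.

If I train on every junction, the matrix will partly learn where we happened to end our peptides. Products keeping an original end run about half spliced, versus roughly 13% for internal ones. Our short substrates will therefore look unusually productive, thanks to ends that the proteins lack.

It could also learn synthesis mistakes. Digested deletion impurities resemble splices and escape no-enzyme controls. I'll take early time points, subtract control products, search the stocks for faulty precursors and drop every product sharing their junctions.

Next I'll mark products containing the first or last substrate residue in either partner, set ambiguous mappings aside, and train only on internal products, with background frequencies from substrate interiors. I should budget for losing around 70% of spliced identifications and request longer substrates. Influential junctions need confirming with independently synthesized material.

The explanation involving ends is still an inference, so I'll check that the terminal fraction falls with length while each class's spliced share stays fairly level. Resampling whole substrates will show which residue preferences are stable.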